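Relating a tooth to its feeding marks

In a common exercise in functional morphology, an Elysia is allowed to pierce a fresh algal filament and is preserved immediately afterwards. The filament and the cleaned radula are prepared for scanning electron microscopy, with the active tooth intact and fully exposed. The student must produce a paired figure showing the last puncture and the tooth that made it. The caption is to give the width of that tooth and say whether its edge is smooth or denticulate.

The number of teeth to examine depends on what the score will represent. When it stands for an animal or a species, a smooth active tooth is insufficient. An Elysia radula can contain both kinds of edge, and old descending teeth may carry denticles that the active tooth lacks. Such claims require electron microscopy of both limbs, with a score for every position.

Here the caption concerns only the tooth that made the puncture. Because the animal was preserved straight after feeding, that is the active tooth, and examining it alone is correct. The other teeth cannot change its description.

Locate the active tooth on an overview, measure its width, and take close-ups along its entire cutting edge at a resolution sufficient for fine denticles. Tilt the stage before deciding that the edge is smooth. Place the best view beside the puncture, with a scale bar on each image. Word the caption as "active tooth smooth" or "active tooth denticulate", so that the reader knows exactly what was observed.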